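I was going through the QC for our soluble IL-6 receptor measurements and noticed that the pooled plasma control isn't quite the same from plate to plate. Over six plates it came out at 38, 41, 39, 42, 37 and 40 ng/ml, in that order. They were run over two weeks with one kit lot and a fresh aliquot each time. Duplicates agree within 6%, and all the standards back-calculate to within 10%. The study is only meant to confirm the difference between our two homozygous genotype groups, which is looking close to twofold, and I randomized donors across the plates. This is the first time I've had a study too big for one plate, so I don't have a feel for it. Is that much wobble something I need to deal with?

No, that is very good agreement. Your control averages 39.5 ng/ml with a standard deviation of about 1.9, giving a between-plate CV of 4.7%. Up to 10 to 15% is normally accepted for an ELISA, and your values show no drift over time.

A twofold genotype difference dwarfs that variation, and randomizing donors has already protected you against plate bias. I'd analyze the concentrations as they are, since normalizing to a single control can add as much noise as it removes.

- For the methods, report the 4.7% inter-assay CV across six plates, your duplicate agreement and the randomization.
- If you run more plates, keep the same kit lot and control pool, and investigate any control more than about 15% from the mean, roughly outside 34 to 45 ng/ml.

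You can go ahead with the genotype comparison.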